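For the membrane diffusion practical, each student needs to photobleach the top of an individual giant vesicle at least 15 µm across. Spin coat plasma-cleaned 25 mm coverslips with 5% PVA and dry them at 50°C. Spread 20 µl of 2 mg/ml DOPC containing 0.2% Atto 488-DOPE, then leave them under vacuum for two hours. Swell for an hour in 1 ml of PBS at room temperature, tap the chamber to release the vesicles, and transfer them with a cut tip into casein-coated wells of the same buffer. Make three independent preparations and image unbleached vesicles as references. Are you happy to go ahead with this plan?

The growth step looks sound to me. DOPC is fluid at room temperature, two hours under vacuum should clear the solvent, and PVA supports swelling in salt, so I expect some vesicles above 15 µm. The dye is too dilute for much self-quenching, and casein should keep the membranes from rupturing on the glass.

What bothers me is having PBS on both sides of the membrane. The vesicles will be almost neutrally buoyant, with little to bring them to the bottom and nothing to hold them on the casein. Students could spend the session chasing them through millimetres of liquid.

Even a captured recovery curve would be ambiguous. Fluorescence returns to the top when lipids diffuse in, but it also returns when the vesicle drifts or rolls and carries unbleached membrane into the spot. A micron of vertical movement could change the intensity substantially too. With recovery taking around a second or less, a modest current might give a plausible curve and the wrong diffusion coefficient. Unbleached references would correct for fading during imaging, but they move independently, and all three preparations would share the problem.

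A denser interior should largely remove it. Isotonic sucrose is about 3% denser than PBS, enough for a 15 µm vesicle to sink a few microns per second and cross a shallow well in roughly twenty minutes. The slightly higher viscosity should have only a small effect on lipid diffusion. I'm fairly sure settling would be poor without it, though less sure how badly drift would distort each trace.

Before choosing the recipe, I should ask whether the swelling solution also affects what comes off the film, since each student needs a vesicle with no neighbours attached. General principles don't settle this, and the answer rests on limited experimental evidence. In PBS, the vesicles grow large but tend to remain packed together as attached hemispheres, which tapping dislodges in bunches. With little salt, they usually form separate spheres that a gentle tap frees. Why salt does this is uncertain. It means the original plan risks giving few individual vesicles, and that the sucrose needs to replace the PBS, because merely adding it would leave the salt behind.

I'll therefore swell in salt-free sucrose, roughly 270 mM and matched to the osmolality of the PBS. After tapping gently, I'll transfer 30 µl into 300 µl of PBS per coated well and allow half an hour for settling. A trial well viewed under fluorescence beforehand will show whether I have single rings above 15 µm or touching clusters.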